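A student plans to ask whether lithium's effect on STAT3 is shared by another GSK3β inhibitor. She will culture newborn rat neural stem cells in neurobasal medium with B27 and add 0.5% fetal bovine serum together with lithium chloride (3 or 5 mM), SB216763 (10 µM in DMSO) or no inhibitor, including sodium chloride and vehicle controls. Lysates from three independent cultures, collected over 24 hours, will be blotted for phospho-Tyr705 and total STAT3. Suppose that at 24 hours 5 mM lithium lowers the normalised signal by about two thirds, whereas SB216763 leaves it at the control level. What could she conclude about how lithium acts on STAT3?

If lithium lowered STAT3 phosphorylation simply by inhibiting GSK3β, another effective inhibitor should do likewise. The inference therefore depends on SB216763 working in this medium. It is hydrophobic, so albumin from B27 and serum, and perhaps the plastic, will bind some. However, it is cell-permeable, inhibits the purified kinase at tens of nanomolar, and is routinely effective at 10 µM even in much more serum. Lithium at 5 mM, against an inhibition constant of roughly 1–2 mM, gives only partial inhibition itself. SB216763 would have to be almost inactive to show none of a shared two-thirds effect, which is unlikely. Blotting the same lysates for β-catenin accumulation or reduced glycogen synthase phosphorylation would document its activity.

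The other additions could also affect signalling. Serum supplies STAT3-activating factors, insulin in B27 partly restrains GSK3, and DMSO can influence differentiation. But serum and B27 are common to all wells, and the vehicle control covers DMSO at roughly 0.1%. Lithium chloride adds only about 10 mOsm, matched by sodium chloride. None of these readily explains a large fall confined to lithium, and normalising to total STAT3 accounts for differences in the amount of protein.

She could reasonably conclude that lithium suppresses STAT3 Tyr705 phosphorylation at 24 hours by a mechanism that SB216763 does not share. GSK3β inhibition alone is therefore unlikely to explain it, and another lithium target is probably involved. The result does not identify that target or show that lithium acts directly on STAT3.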